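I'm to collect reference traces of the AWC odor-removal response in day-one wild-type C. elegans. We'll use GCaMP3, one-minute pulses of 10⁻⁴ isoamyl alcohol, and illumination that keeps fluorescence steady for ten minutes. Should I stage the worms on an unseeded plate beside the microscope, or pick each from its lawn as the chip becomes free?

Bleaching is the obvious worry, but ten steady minutes easily covers a recording.

What separates my options is how the animal lives just before I measure it. Such conditions set up internal states that can linger through an identical test. Mice of the C57BL/6J strain learn fear more readily after watching others being conditioned, yet housing them alone from the day before weakens that learning, for reasons unknown.

My equivalent of the home cage is the plate. I couldn't deduce the direction from mice, but in AWC it is feeding that suppresses the response. Adults straight from the lawn can average near zero after odor removal, so I could lose the entire signal and blame a sound indicator. The mechanism is unsettled, and since not every laboratory sees this, I need to test it here.

I'll choose the unseeded plate and pilot 0, 15, 30, 60 and 120 minutes, with at least ten different worms at each. Buffer-only switches will show how much of a peak is noise or spontaneous activity, which long fasts may increase. Then I'll fix the shortest interval that responds reliably, timed from leaving food to stimulation, including the wait in the chip.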